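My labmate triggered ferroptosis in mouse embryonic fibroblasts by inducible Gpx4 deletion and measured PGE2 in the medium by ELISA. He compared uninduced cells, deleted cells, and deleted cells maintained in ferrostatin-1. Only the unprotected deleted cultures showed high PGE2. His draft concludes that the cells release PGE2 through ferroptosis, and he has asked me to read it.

The conclusion is premature. Ferrostatin-1 can lower PGE2 release from healthy fibroblasts, so deletion could still be raising it from a lower starting point. Repeat with uninduced cells given ferrostatin-1, and calculate the deleted-to-uninduced ratio with and without the drug. The claim gains support if the drug clearly reduces that ratio to about one, and remains unsettled if the ratios are similar. Also incubate medium without cells. Unless deleted cultures exceed both this blank and uninduced cultures, the rise could reflect dying cells no longer consuming what the medium supplied.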